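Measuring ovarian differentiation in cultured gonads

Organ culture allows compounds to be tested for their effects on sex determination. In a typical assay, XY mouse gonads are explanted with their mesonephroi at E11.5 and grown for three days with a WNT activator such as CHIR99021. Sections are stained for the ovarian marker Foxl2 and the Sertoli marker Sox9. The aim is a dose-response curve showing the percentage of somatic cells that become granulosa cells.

Two markers cannot establish that percentage. When WNT signalling is raised by loss of Znrf3, supporting-like cells (SLCs) become numerous, acquire Foxl2 and appear to extend beyond their usual home near the rete. They then inflate granulosa counts even after the rete and interstitium are excluded. Evidence is limited to that mutant, on one strain through E14.5, so check treated explants as follows.

1. Culture XX and XY vehicle controls of the same stage and strain. C57BL/6J testes normally commit later than CD1 testes.
2. Label Foxl2, Sox9 and Pax8 together, with Nr5a1 to define gonadal somatic tissue.
3. Verify Pax8 staining in mesonephric tubules, but take the threshold from negative-control background. This choice is critical, because Foxl2-rich SLCs are the faintest for Pax8.
4. Keep separate counts for both poles, the centre and the mesonephric border.
5. Record Foxl2 cells with Pax8 as possible SLCs, those with Sox9 but no Pax8 as mixed, and those with neither as candidate granulosa cells.
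6. At each dose, plot 100 × candidates / gonadal somatic cells. Draw a second curve using every Foxl2-positive, Sox9-negative cell. The separation indicates ambiguity, although the curves need not bracket the truth.
7. Stain neighbouring sections for Sox9/Fst or Col18a1/Sulf1. SOX9 and FOXL2 proteins seldom share a nucleus, so they can understate mixed identity.

These curves remain provisional, since the panel is unvalidated and no known marker fully resolves SLCs from granulosa cells. To establish proportions, sequence single cells from individual gonads, cluster them with the controls, and count granulosa cells, SLCs and precursors separately.

To assess how complete differentiation is, rank genes by area under the ROC curve for distinguishing control granulosa cells from other XX cells. Add them in turn to a generalised linear model, retaining those that improve cross-validated discrimination, until performance levels off at roughly 25–50 genes. Repeat for Sertoli cells among control XY cells, and plot both scores for each supporting cell. Read scores alongside clusters, because SLCs can score highly as granulosa. Check that wild-type E14.5 testes show almost no mixed cells.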